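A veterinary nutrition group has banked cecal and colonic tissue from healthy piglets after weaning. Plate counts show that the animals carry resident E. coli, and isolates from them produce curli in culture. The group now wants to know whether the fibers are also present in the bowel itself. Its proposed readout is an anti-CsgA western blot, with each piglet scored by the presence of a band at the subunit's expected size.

A quick blot after one formic acid treatment could label a curli-containing piglet negative. To see why, consider how a band arises.

Curli fibers resist SDS and are too large to enter a gel. Only subunits freed by acid can migrate, so the CsgA loaded divides roughly as follows:

CsgA loaded = monomer + dimer + polymer held in the well.

The monomer band thus depends on both the amount present and the fraction released. One treatment usually releases enough from cultured cells. In gut tissue the fraction can be near zero, perhaps because debris protects the fibers. It follows that we must increase release by repeating the treatment, and observe all three terms.

First, isolate the insoluble material. Pulverize cecum and colon under liquid nitrogen, boil 50 mg in 500 µL of SDS sample buffer for 10 minutes, and centrifuge for 5 minutes at 25,000 × g. Rinse the pellet twice in 500 µL of water.

Second, convert polymer into subunits through **three successive cycles**. Each consists of dispersal in 500 µL of fresh 90% formic acid in a fume hood, 1 hour at −80°C, and 24 hours of lyophilizing the whole suspension in acid-compatible apparatus.

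Third, display every term. Resuspend in 50 µL of 1× SDS sample buffer, clear at 25,000 × g for 2 minutes, and promptly run 20 µL, unboiled, through 5% stacking and 12% resolving gels. Blot both, with the wells intact. Acid-treated purified curli locates the monomer, at roughly 15–17 kDa, and the dimer, at twice that, but does not establish release from tissue.

Finally, test the prediction, since support is limited to Salmonella in mice. Equal aliquots given zero, one and three cycles should show signal passing from well to bands. Check specificity with identically handled uncolonized tissue, ideally also tissue carrying a curli-deficient mutant. Signal restricted to the well warrants additional cycles. Examine several piglets, and remember that low bacterial counts may put curli below detection.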